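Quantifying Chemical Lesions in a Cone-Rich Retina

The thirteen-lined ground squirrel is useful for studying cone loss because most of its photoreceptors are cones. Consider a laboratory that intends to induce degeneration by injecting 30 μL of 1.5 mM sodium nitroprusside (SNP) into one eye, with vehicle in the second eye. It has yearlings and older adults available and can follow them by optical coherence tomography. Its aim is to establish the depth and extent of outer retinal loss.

Use separate vehicle-only animals as controls, measure every eye against its own baseline, and treat the second eye as a possible site of injury. Damaging doses of SNP can affect both retinas after injection into one, sometimes to a similar degree. A comparison within the animal then captures only the asymmetry: two retinas that each lose a third of their thickness show no difference. Subtracting one eye's change from the other's has the same defect.

The procedure has five steps.

1. Allocate animals at random to SNP with vehicle opposite, or to matched vehicle injections on both sides. Balance age and season, and allow for some treated animals developing no lesion.
2. Image all eyes at baseline and 1, 3, 7, 14, and 21 days afterward. Reserve thinning estimates for the last two visits, when the initial distortion has subsided.
3. Collect volume scans, since a single section can miss a patchy lesion. Measure outer retinal thickness at several registered sites, and document lesion extent and the condition of the outer bands.
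4. Compute fractional loss for each eye as 1 − later thickness/baseline thickness. Subtract the control animals' mean loss from that of the SNP eyes. The animal is the independent unit.
5. Repeat the comparison using the treated animals' second eyes. Grade without knowledge of treatment, and give counts of affected eyes beside the means.

For work already completed, inspect the second eyes against any baseline images or matched unexposed animals. If neither exists, report only the difference between eyes and state that it may underestimate the drug's effect.

Injury to the opposite eye is supported by limited imaging evidence without histological confirmation. Its mechanism and average size are unknown, so no fixed adjustment is justified, and an uninjected eye cannot be presumed safe. Step 5 lets each laboratory check under its own conditions.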